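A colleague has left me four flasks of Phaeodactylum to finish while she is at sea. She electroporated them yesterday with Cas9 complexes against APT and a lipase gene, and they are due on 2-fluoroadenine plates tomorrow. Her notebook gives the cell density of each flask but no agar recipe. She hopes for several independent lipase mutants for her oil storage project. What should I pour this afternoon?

Only some resistant clones will carry the lipase edit, so I need every colony I can get. I'll pour half-salinity L1 with 10 µM 2-fluoroadenine plus 5 mg/L adenine. The drug alone looks sufficient on paper, as these mutants make purines from scratch and have lost the salvage enzyme. Even so, leaving adenine out would cost me many knockouts, for reasons that remain unclear. Its toxicity to wild type is a poor guide here, and unedited cells still die. The gain is not well quantified, so I'll split one flask across both recipes to check.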